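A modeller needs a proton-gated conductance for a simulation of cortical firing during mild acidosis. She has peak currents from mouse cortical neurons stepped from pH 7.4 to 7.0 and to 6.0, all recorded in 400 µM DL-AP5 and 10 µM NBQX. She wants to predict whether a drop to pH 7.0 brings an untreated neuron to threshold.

The natural first move is to divide the pH 7.0 current by driving force. That builds a drug effect into the model, because L-AP5, like glutamate, directly potentiates the acid-sensing channel ASIC1a.

Peak current follows I = Imax × f, where f = 1/[1 + 10^(n(pH − pH50))] and pH50 is the half-activation point. For illustration, take n = 3 and move pH50 from 6.72 to 6.82. At pH 7.0, f rises from about 0.13 to 0.22. At pH 6.0, it stays near 1. Normalizing to that peak therefore preserves the error.

The evidence is too limited to supply a correction factor, so remeasure in 50 µM D-AP5 and 10 µM NBQX. Match pH within 0.02 after adding drugs, space steps over a minute apart, and confirm that ASIC blockade abolishes the response. Then use g = I/(V − Erev), with holding potential V and reversal potential Erev.

An ischemia model also needs measured glutamate and an ASIC-inhibited control, since even non-potentiating blockers can raise glutamate and worsen ASIC-dependent death.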